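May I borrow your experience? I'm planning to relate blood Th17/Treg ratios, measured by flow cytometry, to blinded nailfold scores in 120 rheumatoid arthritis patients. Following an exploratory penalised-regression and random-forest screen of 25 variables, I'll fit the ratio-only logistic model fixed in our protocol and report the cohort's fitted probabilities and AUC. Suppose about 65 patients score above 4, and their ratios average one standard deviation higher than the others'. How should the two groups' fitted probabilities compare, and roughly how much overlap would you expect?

My first thought is whether screening 25 variables inflates the fit, but your protocol fixes the model, so the screen selects nothing. One predictor with 65 and 55 patients leaves little overfitting. Assuming roughly normal ratios with similar spreads, a one-standard-deviation gap gives about one log-odds unit per standard deviation, around a prevalence of 54%. That implies an AUC near 0.76, give or take roughly 0.09.

So I'd expect fitted probabilities averaging roughly 0.63 in the high scorers and 0.43 in the others, with their middle halves spanning about 0.50–0.79 and 0.27–0.58. That's a clear shift, with around 60% of the two distributions still overlapping.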